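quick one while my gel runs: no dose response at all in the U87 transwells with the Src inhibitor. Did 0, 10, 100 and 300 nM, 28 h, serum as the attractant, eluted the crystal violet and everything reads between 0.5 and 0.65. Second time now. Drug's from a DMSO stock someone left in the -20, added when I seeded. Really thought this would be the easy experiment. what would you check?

I'd suspect the 28 h first. U87s are fast, so even slowed cells can catch up by then. Try 4, 8 and 16 h with about 25,000 cells per 24-well insert, and pick a time when controls are still sparse. Pretreat for an hour and put drug in both chambers, with matched DMSO, since dosing only the top lets it dilute out.

Next is the drug, which could be degraded or just underdosed. Dasatinib should do something by 100 to 300 nM, but saracatinib often needs around 1 µM and PP2 5 to 10 µM. The quickest check is to treat cells for 1 to 2 h in your assay medium with old and fresh stock, then blot for phospho-Src Y419 and total Src.

Your 0.5 to 0.65 could also be mostly background from the membrane or unswabbed cells. Stain a cell-free insert, include a no-serum control, and look at the membranes before eluting. If those controls read nearly as high, wash and swab more thoroughly or count DAPI nuclei instead.

If phospho-Src drops and a short assay is still flat, serum may be driving migration around Src, so try 1% FBS or PDGF as the attractant. If you run 28 h again, check the lower wells for cells too. It's a less likely cause, but cells can cross and drop off, and Src affects adhesion, so unequal losses could hide a difference between doses.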